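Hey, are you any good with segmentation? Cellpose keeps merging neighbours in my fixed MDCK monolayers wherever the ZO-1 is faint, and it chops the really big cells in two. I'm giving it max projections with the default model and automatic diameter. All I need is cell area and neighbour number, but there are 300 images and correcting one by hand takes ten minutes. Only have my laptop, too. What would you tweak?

I'd start by setting the diameter yourself, since the automatic estimate can be unreliable on junction staining and too small a value splits big cells. Measure a dozen cells, then try that average and values 25% and 50% larger with cyto3 on five representative images. Add a nuclear channel if you have one, as it helps with both errors.

For the merging, project only the few planes containing ZO-1, because a full max projection buries faint junctions in background. If brightness is still patchy, apply mild CLAHE in Fiji.

If errors persist, fine-tune in the Cellpose GUI. Correct five to ten crops spanning your conditions, including faint junctions and giant cells, and retrain as you go. Crops around 512 pixels across keep this manageable on a laptop, and you can run the full batch overnight. Use Cellpose 3, since Cellpose-SAM is much slower without a GPU. The fallback is Tissue Analyzer in Fiji, which uses a watershed and makes junctions quick to correct.

Before counting neighbours, expand the labels by a pixel or two to close gaps. Exclude cells touching the image edge from your results, but still count them as neighbours. Finally, compare against five hand-corrected images you didn't train on, and stop tweaking once areas and neighbour numbers agree.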